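Can something vanish from a result just by being prepared for measurement? Software that separates a genome's two parental copies may drop sequence ends that fail to align. Any genes unique to those ends then seem to be missing from the organism.

Likewise, a small batch of vesicles carrying fluorescent cargo can lose nearly all its signal during one high-speed spin, probably through poor vesicle recovery. A functioning carrier then seems inert. Each tidying step can take away the very thing sought.

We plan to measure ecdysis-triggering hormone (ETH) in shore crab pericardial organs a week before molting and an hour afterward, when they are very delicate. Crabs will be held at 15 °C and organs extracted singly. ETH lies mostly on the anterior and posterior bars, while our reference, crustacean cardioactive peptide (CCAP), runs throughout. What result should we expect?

The bars correspond to the dropped ends, and dissection to the spin. Organs are fragile before molting too, so expect erratic values, with ETH reading low at whichever stage loses more bars, whether or not it was released. Lost bars alone can imitate roughly 95% depletion, and CCAP, being spread elsewhere too, will give no warning. Whether stores truly fall is unresolved. Since dissection cannot simply be skipped, verify it:

1. Map both peptides by double immunolabeling, trusting only a reference that shares ETH's location.
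2. Score the bars before extraction, exclude incomplete organs and report exclusions by stage.
3. Compare intact and deliberately trimmed organs within one stage.
4. Calculate depletion only from verified intact organs.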